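A component can look unimportant simply because the system is lightly worked. I've been reading about selecting Trichoderma fungi for high enzyme output. Improved protein-processing variants can pass for the parent when freshly germinated, but separate from it after three days of induction. Processing probably becomes the bottleneck only when there is a lot to export.

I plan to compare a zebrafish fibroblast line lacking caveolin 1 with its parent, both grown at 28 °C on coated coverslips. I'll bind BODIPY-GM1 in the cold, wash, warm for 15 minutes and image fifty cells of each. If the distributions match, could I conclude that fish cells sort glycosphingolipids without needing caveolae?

My briefly labeled cells would be those germlings, with too little cargo to expose a bottleneck. A match would show only that early distribution is similar, and I could be dismissing a real requirement.

Mouse fibroblasts without caveolae also match at 15 minutes, yet can accumulate lipid in lysosomes after 5 µM albumin-complexed probe for 3 hours at 37 °C and a 1-hour chase. Other groups' results are mixed, and fish may differ, so I need to check. I'll start with that dose and timing at my cells' own 28 °C, vary each independently, and measure lysosomal overlap. The brief pulse will become my control, where I expect agreement.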